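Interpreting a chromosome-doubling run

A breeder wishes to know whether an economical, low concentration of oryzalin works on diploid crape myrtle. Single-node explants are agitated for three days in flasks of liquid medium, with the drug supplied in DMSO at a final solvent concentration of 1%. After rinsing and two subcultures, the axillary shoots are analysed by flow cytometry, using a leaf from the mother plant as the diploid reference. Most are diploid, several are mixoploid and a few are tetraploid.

The three days of agitation in 1% solvent are what would catch an experienced eye. This is a treatment in its own right, and it can yield tetraploids and mixoploids even from normally stable axillary buds. Stress is a plausible but unproven cause. The mother plant's leaf locates the diploid peak, but reveals nothing about what happens in a flask.

Such background matters little when a large share of explants become tetraploid. When only a few percent do, it could be the whole result. Its frequency is uncertain and may depend on the species, so determine it within the experiment.

**Match the handling.** For each genotype, prepare simultaneous flasks that lack only oryzalin. Solvent, agitation, duration and subculturing must agree. Examine untreated stock shoots for pre-existing mixoploidy.

**Provide enough controls.** Use as many explants as in a treatment. When n shoots include no polyploids, the true rate may still be about 3/n at the 95% limit. Some 60 are needed to bring that limit down to 5%.

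**Measure ploidy in every group.** A control scored only for survival cannot answer the question. Run one shoot per living explant through the same cytometry procedure, recording tetraploid, mixoploid and octoploid shoots separately.

**Subtract.** The drug's effect is the treated tetraploid yield less the control yield. Compute it per initial explant and per survivor, with confidence intervals, and test small counts by Fisher's exact test. Treat mortality likewise.

**Vary the dose.** Yields that increase with concentration point to the drug, while a plateau well above the control can reflect saturation. Two days at 250 µM oryzalin is one setting to pilot, with its own two-day control, although it may need adjusting for this genus.

Without these comparisons, the breeder can state that polyploids appeared after treatment, but cannot declare the economical dose either a success or a failure.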